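When does an empty search mean that there was nothing to find? Consider two cases, my dear student.

A biologist tuning a gene in E. coli may shortlist start codons by their strengths on a reporter gene. Those strengths can shift severalfold on another gene, probably through RNA folding and nearby alternative starts, so the useful codon may never make the list.

A chemist clumping coated beads with short polymer chains may scale the doses from long chains. The real requirement is far higher, possibly because small coils slip into the coating, and the whole series can remain dispersed.

In both, knowledge of one class draws the boundaries of a search in another, and the answer falls outside.

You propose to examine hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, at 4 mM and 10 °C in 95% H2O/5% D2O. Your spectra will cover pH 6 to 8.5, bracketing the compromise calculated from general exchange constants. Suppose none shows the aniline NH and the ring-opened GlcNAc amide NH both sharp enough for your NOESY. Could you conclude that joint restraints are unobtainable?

Your endpoint comes from constants belonging to other molecules, and a range chosen that way need only contain the answer if yours behaves like them. Stopping at 8.5 is like closing the codon shortlist or capping the polymer dose. A tenfold error in each of the two constants can move the calculated pH by a whole unit. You could conclude only that the tested conditions were inadequate, and calling the job impossible could discard an experiment that might work at higher pH.

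Although generic rates have the amide disappearing above pH 9, this compound still yields amide restraints at 9.4, its reported optimum for the pair. No analogy would give you that number, and your buffer and temperature may shift it. Continue to about pH 10 in small steps, watching the two protons individually, and acquire the NOESY where the worse of them looks best. Before claiming that the conformation holds near neutrality, confirm that its proton and carbon shifts barely differ from those at pH 6.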